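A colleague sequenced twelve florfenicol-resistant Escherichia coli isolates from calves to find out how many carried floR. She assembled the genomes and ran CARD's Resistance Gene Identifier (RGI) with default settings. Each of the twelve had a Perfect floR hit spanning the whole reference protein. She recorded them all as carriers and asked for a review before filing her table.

Counting default RGI hits can underestimate carriage, because a tight bitscore cutoff can put even a full-length, 99%-identical floR in the hidden Loose category. An apparent absence therefore calls for including Loose hits, judging their identity and coverage, and consulting a second tool.

Here, however, every isolate has a Perfect hit, meaning an exact match to the reference protein. There are no negatives to question, and showing Loose hits could not raise the count. Her reading is right. She should file the table as it stands, noting the RGI and CARD versions.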